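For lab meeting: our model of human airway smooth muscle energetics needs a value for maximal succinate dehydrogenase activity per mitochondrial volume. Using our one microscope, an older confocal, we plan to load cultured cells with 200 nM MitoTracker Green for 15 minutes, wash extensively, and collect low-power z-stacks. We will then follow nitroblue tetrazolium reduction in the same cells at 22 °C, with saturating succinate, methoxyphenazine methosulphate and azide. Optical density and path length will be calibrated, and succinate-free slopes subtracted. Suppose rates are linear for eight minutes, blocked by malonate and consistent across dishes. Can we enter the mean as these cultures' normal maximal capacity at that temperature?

Your controls make a good case that the signal comes from succinate dehydrogenase. Succinate-free subtraction and malonate inhibition deal with nonspecific reduction, while eight linear minutes argue against substrate depletion or optical saturation. Working at 22 °C is no problem for a value quoted at that temperature.

Calling the rate normal also requires that measuring mitochondrial volume leaves the enzyme unharmed. Low laser power limits photodamage, but the dye can act in the dark. MitoTracker Green is a lipophilic cation that accumulates in mitochondria far above its 200 nM bath concentration, and its chloromethyl groups react with protein thiols. Succinate dehydrogenase faces the matrix and is sensitive to thiol reagents, and washing will not remove covalently bound dye. I do not know whether your loading inhibits it appreciably. However, if a fraction were inactivated, the remainder would still give linear, malonate-sensitive, reproducible rates. Since every cell is stained first, none of your controls would reveal the loss.

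You can test this on the same microscope because the formazan measurement needs only transmitted light. Sister cultures should have the same average mitochondrial content, so their rates can be compared per cell without staining both.

The denominator could also be consistently wrong. Mitochondrial tubules are a few hundred nanometres across, below a confocal's axial resolution, so thresholded stacks tend to inflate their volume. Calibrating optical density and path length does not correct that. The error largely cancels if your model uses mitochondrial volumes measured the same way, but carries through if it uses true anatomical volumes.

Both effects would make you underestimate capacity, so I would not yet enter the mean as normal. First compare stained, scanned dishes with mock-loaded, unscanned sisters, and make sure the model's volume definition matches yours. If the rates agree within the error your model can tolerate, use the mean; otherwise, correct it by the measured ratio.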